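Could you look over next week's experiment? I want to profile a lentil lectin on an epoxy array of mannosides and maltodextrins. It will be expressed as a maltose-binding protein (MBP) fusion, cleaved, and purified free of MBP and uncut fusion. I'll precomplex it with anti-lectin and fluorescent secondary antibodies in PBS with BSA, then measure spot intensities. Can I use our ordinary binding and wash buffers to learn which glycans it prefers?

A spot lights up when it retains protein that your antibodies detect. With an intact MBP fusion, the tag can supply that attachment on maltodextrins, even in 10 mM maltose, which is why such screens call for 10 mM maltotriose.

Your preparation will contain no MBP, so there is no tag to compete with and neither sugar is needed. Adding one could even suppress real glucose recognition by your lectin. Use your ordinary binding and wash buffers, and score the maltodextrins by the same criteria as the mannosides.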